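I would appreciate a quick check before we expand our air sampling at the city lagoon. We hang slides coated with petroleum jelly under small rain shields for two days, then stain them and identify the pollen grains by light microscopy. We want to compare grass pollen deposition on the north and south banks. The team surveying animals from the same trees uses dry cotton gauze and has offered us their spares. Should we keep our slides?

Yes, keep them. Sticky surfaces become a concern when the catch must go through DNA extraction and PCR, as in airborne vertebrate surveys, where dry cotton with DNeasy Blood & Tissue is the better starting point. You identify grains under a microscope, so the jelly simply holds them where you can see them.

Expose replicate slides on both banks on the same dates, matching their height, orientation and coating. Count grass grains along fixed traverses, divide by the area examined and the days exposed, and compare the banks using the variation among sampling positions.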